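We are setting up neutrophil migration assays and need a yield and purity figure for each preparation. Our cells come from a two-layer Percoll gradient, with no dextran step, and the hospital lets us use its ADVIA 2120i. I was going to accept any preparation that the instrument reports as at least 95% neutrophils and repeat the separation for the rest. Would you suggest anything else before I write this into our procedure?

That rule could reject good preparations. The 2120i also identifies cells by peroxidase staining, and density separation causes neutrophils to lose myeloperoxidase, so some get counted as monocytes. Use its baso channel for total concentration, since that nuclear measurement is unaffected. Apply your 95% threshold to a stained cytospin or to flow cytometry with lineage markers. Neutrophil yield is then concentration times volume times that independently measured fraction. Direct evidence is limited, so check your instrument by running blood and isolate together and looking for a leftward neutrophil shift on the peroxidase plot.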